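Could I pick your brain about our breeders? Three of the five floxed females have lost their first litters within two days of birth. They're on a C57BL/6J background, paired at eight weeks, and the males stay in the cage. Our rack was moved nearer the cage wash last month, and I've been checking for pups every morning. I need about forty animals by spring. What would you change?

I'd move the cages away from the cage wash and stop opening them around birth. First litters are often lost in C57BL/6J, so three of five doesn't yet suggest a problem with the line, but noise, vibration and daily handling all make it worse. Keep these females, since second litters usually do better.

1. Ask for a quiet spot on a low shelf, away from doors. Move them once, preferably not when a female is about to deliver.
2. Check through the cage wall. Change cages a few days before birth, then leave them closed until pups are about five days old, unless there's a welfare concern.
3. Give each cage 8 to 10 g of nesting material, a shelter and breeder chow with about 9 to 11% fat. Carry the old nest over at changes.
4. Leave the males in. Sires rarely cause the losses, and postpartum mating means the next litters may be only three weeks away.
5. Set up three to five more pairs now. At five or six weaned per litter, forty animals takes about eight successful litters, so plan for eleven or twelve. Double that if you need one sex or only half have the right genotype, and quadruple it if both apply. Allow about twelve weeks from pairing to eight-week-old offspring, and count back from your start date.

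If more pups die, look for milk spots. Scattered pups with empty stomachs suggest poor mothering or lactation, and fostering within the first day or two to a CD-1 dam with a similarly aged litter can save them. If fed pups die in a good nest, ask the vet to examine them and save tissue for genotyping, particularly if the sires carry Cre. Ask whether neighboring colonies have also had losses since the move, which would point to the location. Replace any female that loses two litters running.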